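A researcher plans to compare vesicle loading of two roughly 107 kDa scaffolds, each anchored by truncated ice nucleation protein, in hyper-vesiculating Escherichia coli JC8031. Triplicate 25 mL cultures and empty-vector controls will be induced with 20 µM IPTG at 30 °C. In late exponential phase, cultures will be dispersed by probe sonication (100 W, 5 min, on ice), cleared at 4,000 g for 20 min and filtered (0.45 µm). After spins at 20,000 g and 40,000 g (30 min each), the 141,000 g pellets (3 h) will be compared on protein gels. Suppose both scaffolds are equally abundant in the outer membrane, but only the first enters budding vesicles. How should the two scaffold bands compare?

If the final pellet contained only naturally budded vesicles, the first scaffold would give a band near 107 kDa and the second would be essentially absent. That requires the cells to remain intact until they are removed.

Here, whole cultures are sonicated before clearing. Five minutes with a 100 W probe in 25 mL is a cell-disruption treatment, and ice limits heating without preventing breakage. The torn outer membrane reseals into small vesicles carrying whatever was anchored in it, including equal amounts of the two scaffolds.

The later steps will not separate these from budded vesicles. The 4,000 g spin and filter remove surviving cells and large debris, and the 20,000 g and 40,000 g spins remove larger fragments. Many sonication products, however, have much the same size and density as natural vesicles and will pellet with them at 141,000 g. Nor are they likely to be a minor contaminant. Even in a hyper-vesiculating strain, most outer membrane is still on the cells in late exponential phase, so converting a modest share into small fragments could rival or exceed the natural yield. Empty-vector controls identify the scaffold bands but cannot reveal how they reached the pellet.

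Both scaffolds should therefore appear near 107 kDa, probably at broadly similar intensities, with the first somewhat stronger to the extent that true vesicles contribute. The second would falsely appear to be loaded. To see the real difference, omit sonication, pellet the intact cells gently and isolate vesicles from the filtered supernatant, which should give a clear band for the first scaffold and little or none for the second.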